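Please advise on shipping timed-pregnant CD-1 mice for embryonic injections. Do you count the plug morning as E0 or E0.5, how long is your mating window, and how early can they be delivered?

Plug morning is usually called E0.5 after overnight pairing, but some suppliers call it day 0 or day 1. I can't confirm a particular supplier's convention, mating window or earliest shipping day, so get those in writing and order by calendar plug date.

Overnight mating typically spans 12 to 16 hours, leaving about half a day of uncertainty. If staging is critical, request a 2 to 4 hour window or mate in house.

Aim for delivery at least three days before injection, or longer if your facility requires, such as E10.5 for E14.5 surgery. Earlier shipping is often possible, but transport around implantation (E4.5) risks losses, and pregnancy is rarely guaranteed before it's palpable, around E11 to E13. Order a spare dam or two.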